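At first glance I would read healthy fission yeast as proof that a nuclease inside them isn't cutting. That would be wrong near a dispensable chromosome end. There the broken DNA is chewed back to a repeat, which recombines to supply a new end, and almost every cell survives.

I could misread bacterial gene amplification too. A fluorescent marker beside a selected gene is supposed to report extra copies, but it gives no benefit, so duplications can leave it out and its brightness never changes. In both cases the event happens without the accompaniment that we score.

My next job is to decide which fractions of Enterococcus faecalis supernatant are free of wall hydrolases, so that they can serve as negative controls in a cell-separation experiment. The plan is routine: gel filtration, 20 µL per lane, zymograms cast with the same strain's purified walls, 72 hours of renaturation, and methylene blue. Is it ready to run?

I would be certifying fractions by the absence of clearing, which takes loss of wall on top of cleavage. A wall that is cut but still stains resembles the surviving yeast or the unchanged marker. Nothing is repaired here, though. The cross-links probably just hold it together. Either way, an active fraction could become my negative control.

This species does secrete a muramidase that gives no band on parental walls but clears autoclaved cells with reduced cross-linking, so the plan needs changing. I'll grow ΔponA ΔpbpF ΔpbpZ cells of our own background to OD600 about 0.3, avoiding other strains, whose walls may digest poorly. After washing and autoclaving, I'll strip half with trichloroacetic acid and rewash, because polymer removal kills some activities and enhances others. Each half gets its own gel at 0.2% weight/volume, beside identically treated parental cells. Only fractions blank on all four will qualify, and then provisionally.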